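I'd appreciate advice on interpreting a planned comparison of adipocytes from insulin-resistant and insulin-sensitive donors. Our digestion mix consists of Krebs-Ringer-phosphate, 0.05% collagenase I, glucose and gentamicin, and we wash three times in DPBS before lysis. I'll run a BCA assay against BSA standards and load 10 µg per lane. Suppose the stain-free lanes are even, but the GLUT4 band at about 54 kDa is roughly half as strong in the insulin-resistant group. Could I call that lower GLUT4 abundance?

A hasty verdict that the weak bands reflect albumin contamination would throw away a usable result. That problem arises when adipocytes are isolated with BSA. Albumin can then remain through extra washes and register in both the protein assay and the lane stain, so that even lanes conceal a shortage of cellular protein. Depending on the antibodies, it can also give a false band near 60 kDa.

Your digestion mix and washes contain no BSA. The BSA in your standard curve sits in separate wells and never enters a lysate. You can therefore analyze this blot in the ordinary way.

1. Prepare both groups identically, taking the aqueous phase from beneath the fat for the protein assay.
2. Run a dilution series of pooled lysate to confirm that 10 µg lies within the linear range for GLUT4 and total protein.
3. Place donors from both groups on each gel, with a common reference lysate if you need several gels.
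4. Capture the stain-free image immediately after transfer, then probe for GLUT4 and choose an unsaturated exposure.
5. Subtract background and divide each GLUT4 band by the total protein signal of its own lane. For multiple gels, express that value relative to the reference.
6. Average any technical repeats, and compare groups using one value per donor. Give the ratio between groups with a confidence interval.

You have no need for additional washes, purified albumin lanes or an anti-BSA blot, because those address an ingredient your cells never encounter.

If the normalized signal remains about half as high and the interval supports a difference, report that adipocytes from the insulin-resistant donors contain less GLUT4 per unit of cellular protein.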